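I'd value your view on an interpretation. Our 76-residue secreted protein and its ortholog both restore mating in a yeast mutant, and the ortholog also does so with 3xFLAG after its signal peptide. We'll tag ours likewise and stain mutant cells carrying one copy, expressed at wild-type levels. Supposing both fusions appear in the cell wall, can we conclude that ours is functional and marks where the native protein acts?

Most reviewers would ask about overexpression, but your wild-type levels answer that.

What concerns me is that one modified molecule represents the natural one on the strength of a plausible picture. An appendage can obstruct some contacts and leave others untouched. In leaves, two proteins bearing complementary fluorescent fragments can glow convincingly while missing an entire organelle, possibly because a fragment masks a targeting signal.

In your case, wall staining would show that export works. It would not test the contacts needed for mating, so you could publish an inert protein's distribution as the site of action.

Nor does the ortholog close the gap. Two small secreted proteins can substitute for each other, yet the same tag in the same position can spare one and wholly inactivate the other, which still reaches the right compartment. The reason is unknown.

You could conclude only that the fusion reaches the wall. Measure its mating efficiency beside wild type, mutant and untagged complement, and prepare a shorter tag and another insertion site. If none rescues, present the functional tagged ortholog as your surrogate. Then look for untagged native protein in wall fractions, including compartment markers and a control for broken cells. An antibody that recognizes only denatured protein will do for those blots.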